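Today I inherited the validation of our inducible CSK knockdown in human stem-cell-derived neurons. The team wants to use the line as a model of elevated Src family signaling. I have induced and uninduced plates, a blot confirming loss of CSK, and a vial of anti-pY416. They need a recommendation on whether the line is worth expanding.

My first thought was to blot lysates, but I could reject a good line that way. CSK acts mainly at the plasma membrane. If much of the FYN sits internally and never responds, it could swamp the change I need to see.

I therefore need the kinase that travels with surface proteins. I will label chilled, intact neurons with sulfo-NHS-biotin, quench with glycine, and extract in 1% Triton with protease and phosphatase inhibitors. Our usual hot SDS would ruin this, because the kinases reach the beads only by holding on to something labeled. After setting aside input, I will capture on streptavidin, wash, and blot both fractions side by side.

For each differentiation, my number is the induced pull-down/input pY416 ratio divided by the uninduced ratio. I will test those numbers against one and plot the separate signals too, since widespread activation could cancel out.

I only know of support from mouse cortical cultures. My pilot therefore needs unlabeled cells for background, a cytosolic marker for leakage, and total SRC and FYN to check recruitment.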